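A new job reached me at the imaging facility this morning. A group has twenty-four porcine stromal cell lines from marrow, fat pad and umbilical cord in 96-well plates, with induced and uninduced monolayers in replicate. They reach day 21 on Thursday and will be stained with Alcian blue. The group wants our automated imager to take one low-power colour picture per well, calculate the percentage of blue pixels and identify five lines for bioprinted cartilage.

A colour threshold will accept a blue cell as readily as blue matrix. That worries me, because lines that build little cartilage can stain strongly after induction, with the colour confined to their cell bodies. A crowded well of those could top the table. Dividing by nuclei would leave the signals mixed, and subtracting controls would miss cellular staining caused by induction. I need pictures that show which side of the cell border the dye is on.

1. I will ask for staining at pH 1 and make sure nobody extracts dye before imaging.

2. I will code the wells and collect paired brightfield and phase contrast images at preset positions, using the 10× and 20× objectives.

3. I will label each field unstained, intracellular, extracellular or mixed. This is the step that matters most. Colour that traces cells and leaves clear gaps is intracellular, whereas matrix spreads between and past them. Piled cells look dark either way, so clumps remain unresolved unless matrix shows at their edges.

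4. I will pass only lines whose extracellular staining beats their own controls across replicates. No intensity of cellular blue can substitute.

5. I will rank those by the fraction of induced fields containing blue matrix, including mixed fields, minus the control fraction. Differences within replicate scatter will be ties.

6. I will tabulate by tissue, without rejecting a matrix producer for its origin or rewarding fast growth.

7. If cells are left over, I will suggest comparing COL2A1 and SOX9 against one shared calibrator, since a large fold induction can start from almost nothing.

8. I will request safranin O, type II collagen, type I collagen and mineralisation checks after 28 days in 3D.

My report must say that the field score is unvalidated and has not been shown to order lines from one tissue. Printing one rejected line beside the chosen five would help test it in these pig cells.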